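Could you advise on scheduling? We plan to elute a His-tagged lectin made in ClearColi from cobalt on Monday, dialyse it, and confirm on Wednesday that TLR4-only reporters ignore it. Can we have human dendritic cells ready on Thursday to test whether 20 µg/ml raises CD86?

Your schedule hangs on one indirect negative, and such tests miss whatever is active without producing their particular response. Drug screens against the parasite Theileria have this weakness: judged by host cell growth, a compound that depletes the parasite can look useless.

Wednesday's test likewise misses stimulants that bypass TLR4. ClearColi preparations can contain them, probably as lipoproteins, so your lectin could get undeserved credit for raising CD86.

Move the cells to the following week and include polymyxin B resin, which can strongly reduce this activity even without a TLR4 signal. Start with 200 µl per milligram for 8 hours at room temperature. Allow another 24 hours to compare matched doses of treated and untreated lectin on THP-1 reporters with added TLR4, MD2 and CD14. Plain reporters may respond weakly despite detecting synthetic lipopeptides well. Proceed when 20 µg/ml matches buffer.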